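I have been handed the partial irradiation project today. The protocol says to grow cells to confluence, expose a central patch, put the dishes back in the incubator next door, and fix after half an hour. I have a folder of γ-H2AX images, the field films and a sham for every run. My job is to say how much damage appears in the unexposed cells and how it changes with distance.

The trip next door bothers me. My first thought was that sloshing would deliver more signal to distant cells, but that assumes the patch is the only source. If the neighbours regenerate the signal, as they seem to, they need messengers to linger above them. Carrying would dilute those messengers, and I could lose damage even millimetres out. The shams will not rescue me, since they contain no radiation response to weaken.

So I need a warm stage in the irradiator, and I must fix the dishes there without lifting them or replacing medium beforehand. I will run the old routine alongside, with separate shams for each arm and fixation at 30 minutes throughout.

I will take borders from the films, bin nuclei by distance, and subtract the appropriate sham's percent positive. I am choosing 1.5–3 mm now as the band for stationary excess minus carried excess.

I should not oversell this, because the evidence is slight and the dilution explanation is unproven. I will mark the inherited results as probable underestimates, leave them unscaled, and see what my own dishes show.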